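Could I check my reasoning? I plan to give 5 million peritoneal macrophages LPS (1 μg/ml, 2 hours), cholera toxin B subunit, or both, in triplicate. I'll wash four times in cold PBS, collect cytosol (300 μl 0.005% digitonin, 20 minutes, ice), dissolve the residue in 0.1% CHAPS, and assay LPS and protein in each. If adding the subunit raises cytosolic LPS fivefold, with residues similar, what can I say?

The interpretation depends on whether the digitonin extract represents cytosol. Much cell-associated LPS is on the surface or in endosomes, so even slight carryover could contribute to a small cytosolic signal. However, 0.005% digitonin is about 40 µM, well below the concentration at which it forms micelles. The 300 µl supplies roughly 12 nmol, against roughly tens of nanomoles of cholesterol in five million macrophages. On ice, this favours perforating the plasma membrane over dissolving it or opening internal compartments.

The residues also constrain the explanation. If a fixed fraction of membrane-associated LPS leaked into the extract, similar residues would give similar cytosolic readings. To produce the result artificially, the subunit would have to increase the leaking fraction about fivefold. It does bind GM1 and could redirect LPS to different membranes, but such a large change in extractability is less likely than increased delivery. Constant background carryover would actually shrink the apparent ratio. Similar residues are also compatible with real delivery, because a small cytosolic pool can rise fivefold without noticeably depleting a much larger one.

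The subunit preparation could also contain endotoxin or affect the assay. The subunit-only group measures the first possibility, and spike recovery in diluted extracts checks the second. Comparable protein yields would argue against more extensive permeabilisation or greater cell recovery in the combined group.

Provided the subunit-only signal is near background and the rise persists per unit protein, the result supports the conclusion that cholera toxin B subunit increases LPS delivery to the macrophage cytosol, with about fivefold more recovered in that fraction at two hours and no detectable change in the residual pool. Blots showing GAPDH in the extract, without Na/K-ATPase, EEA1 or LAMP1, would document the separation. The experiment does not identify the entry route or show caspase-11 activation, and the fivefold figure applies to cytosolic LPS, not total uptake.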